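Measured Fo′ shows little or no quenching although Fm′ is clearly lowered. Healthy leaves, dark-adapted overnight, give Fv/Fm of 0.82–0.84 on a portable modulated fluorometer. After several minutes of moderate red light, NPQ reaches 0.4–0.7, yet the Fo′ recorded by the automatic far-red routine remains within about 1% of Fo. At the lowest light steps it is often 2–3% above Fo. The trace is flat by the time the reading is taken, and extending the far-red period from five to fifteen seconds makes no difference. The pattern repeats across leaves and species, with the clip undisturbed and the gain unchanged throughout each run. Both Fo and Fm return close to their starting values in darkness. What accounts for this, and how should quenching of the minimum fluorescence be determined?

Most likely, the far-red routine is inflating the reading. On some fluorometers, the built-in far-red slightly raises the measuring-light intensity, so Fo′ reads high without any change in the leaf. That would fit Fo′ exceeding Fo across species, however long the far-red lasts.

There is little quenching to hide. With Fv/Fm of 0.83, your NPQ should lower Fo by at most 6–11%. PSI fluorescence, often around 30% of Fo in C3 leaves with detection above 700 nm, shrinks that further, although it cannot by itself put Fo′ above Fo.

To check, toggle far-red on an inert fluorescence standard at your usual settings, using a non-fluorescent blank to remove any additive offset. If the signal rises, divide every reading taken under far-red by the on/off ratio.

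Alternatively, a little QA may remain reduced, even with a flat trace, because far-red and the measuring beam weakly excite PSII. Apply far-red alone to a dark-adapted leaf before any saturating pulse. If the corrected fluorescence rises, reduce the far-red intensity. Test the measuring beam at the frequency used during the routine, and turn it down if Fo creeps up. Also confirm that far-red actually reaches the leaf, since a failed source would leave plastoquinone partly reduced.

Then record manually after actinic light, trying several far-red intensities and following the trace for 10–20 seconds after the far-red ends, with a weak, low-frequency measuring beam. A dip at switch-off fits either far-red effect, and that minimum needs no far-red correction. Waiting much longer lets NPQ relax.

Subtract the PSI contribution from all readings, or detect below about 700 nm, where PSI contributes less. Express quenching as 1 − Fo′/Fo, or as open-centre NPQ, (Fo/Fo′ − 1) × Fm/Fo. Avoid the Oxborough and Baker estimate here, Fo′ = Fo/(Fv/Fm + Fo/Fm′), because it assumes equal quenching in open and closed centres, and open ones may be quenched less.

To cross-check, record F′ just before a saturating pulse after each step, with actinic light off and centres reopened. For each leaf, regress Fm/F′ − 1 on Fm/Fm′ − 1. The slope estimates the ratio of open-centre to closed-centre NPQ from nearly simultaneous readings, and should match your direct result.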